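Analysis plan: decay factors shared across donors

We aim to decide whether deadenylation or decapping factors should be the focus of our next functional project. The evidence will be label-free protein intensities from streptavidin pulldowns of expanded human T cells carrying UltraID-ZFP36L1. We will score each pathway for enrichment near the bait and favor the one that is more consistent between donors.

Pathway scores will be meaningful only if the ligase has labeled its surroundings. Input samples will therefore receive 500 µM biotin for 16 hours at 37°C, which gives detectable labeling with this bait in these cells. The conventional 10-minute, 50 µM treatment is sufficient for FLYRD18 cells but yields no clear signal in expanded T cells. Using it could make both pathways appear absent. Our choice does not depend on the reason for this difference, which remains unresolved.

Fusion expression will be verified before labeling. Every donor will contribute UltraID-GFP cells as the enrichment reference, plus transduced cells without supplemental biotin to reveal any background from the medium. Solvent and activation state will be matched.

We will calculate bait-to-GFP log ratios within donors and summarize them by pathway. These values represent proximity accumulated overnight. Questions about order of recruitment will require separate cultures labeled for 2 to 3 hours, with only slight overall separation from controls expected. For the present decision, we will advance the pathway most consistently enriched in the 16-hour samples.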